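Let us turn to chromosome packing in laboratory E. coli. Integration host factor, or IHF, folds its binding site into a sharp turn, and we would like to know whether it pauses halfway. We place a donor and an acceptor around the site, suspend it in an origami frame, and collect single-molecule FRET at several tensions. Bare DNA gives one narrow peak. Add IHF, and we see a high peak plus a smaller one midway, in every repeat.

Have we caught a half-bent complex? We cannot say yet. Middle density can arise when protein and origami share a sample, and it can be reproducible, survive burst selection and fit beautifully. Leaving out the protein removes both a real intermediate and this background, so it cannot distinguish them.

Leave out the frame instead. Measure the same labelled site as a free duplex, with and without IHF, matching buffer, concentrations and selection. Also cut the origami's spring to test the frame without tension.

Suppose the middle peak is missing from the duplex but persists on origami at every force, including zero, and with other sites and proteins. Then model it as background. Estimate its area from normalised histograms with well-separated outer peaks, hold that area fixed, and calculate f = A_bent/(A_bent + A_unbent). Check the residuals and vary the area to test your conclusion. The background's cause is unknown, so your own controls must justify this assignment.

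If the peak appears on the duplex or follows force, keep its area free and examine dye effects, fast exchange or a true intermediate.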